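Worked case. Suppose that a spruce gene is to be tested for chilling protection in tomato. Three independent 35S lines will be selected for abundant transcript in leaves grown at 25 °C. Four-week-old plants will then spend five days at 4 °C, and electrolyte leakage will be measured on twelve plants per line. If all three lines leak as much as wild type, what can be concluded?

Notice that the evidence of expression predates the treatment. Whenever a treatment can alter RNA synthesis or decay, it may remove the very thing whose effect is being tested.

Equal leakage would show that these lines are not detectably protected. It would not distinguish an ineffective gene from an effective one whose transcript dwindles in the cold. Three lines offer little reassurance, since they share a construct and could share its weakness. Salt can strip Arabidopsis of much of a 35S-driven transcript and hide a tolerance effect. That rests on a single gene, so in chilled tomato it is only a possibility to check.

Sample every available line and wild type during the five days at 4 °C, alongside plants kept at 25 °C. Use at least three independent pools per condition, and references verified as stable in the cold. Normalise the transgene to these, and divide chilled expression by warm expression. A ratio near one means that the transcript persists, which makes a negative result more informative. A substantial fall across lines leaves the gene's value undecided. For the leakage test, select the lines with the most transcript at 4 °C.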